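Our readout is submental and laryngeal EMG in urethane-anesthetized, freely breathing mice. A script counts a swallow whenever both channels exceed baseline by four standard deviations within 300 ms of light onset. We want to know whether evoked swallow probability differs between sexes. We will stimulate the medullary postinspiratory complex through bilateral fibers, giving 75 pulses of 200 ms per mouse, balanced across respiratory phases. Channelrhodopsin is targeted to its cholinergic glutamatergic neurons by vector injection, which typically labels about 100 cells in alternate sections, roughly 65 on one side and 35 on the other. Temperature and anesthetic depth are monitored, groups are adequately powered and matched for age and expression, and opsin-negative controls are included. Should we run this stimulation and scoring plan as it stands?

Let's start with the light, since it can warm tissue and put artifacts on electrodes as well as open channels. Your opsin-negative mice should expose either effect. Urethane can depress swallowing, but you're monitoring depth and temperature, so you can compare the sexes at the same anesthetic state. The 65 to 35 labeling split catches my eye too, but swallowing is coordinated across the midline, you're illuminating both sides, and expression is matched between groups.

Then there are the neurons themselves. What else happens when you drive them? This is a postinspiratory population, and postinspiration involves narrowing the larynx to brake expiration. So I'd expect some pulses to produce laryngeal activation without a swallow. Would requiring the submental channel exclude those? Not reliably, because those muscles also stabilize the hyoid and airway during breathing, and four standard deviations above a quiet baseline can be a very small contraction. Both channels could cross threshold during a 200 ms pulse with no swallow at all. The opsin-negative mice won't reveal that, because the response would require the opsin.

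Could it just cancel between the sexes? Balancing respiratory phase equalizes the opportunities for each response, but it doesn't tell you which one occurred. If one sex mostly swallowed and the other mostly gave an airway response, your script could report identical probabilities. Equally, a difference in airway recruitment could appear as a difference in swallowing. More mice or pulses wouldn't fix either error.

The traces should contain what you need to separate them, though. A swallow is a brief, stereotyped sequence, with submental activity normally leading the laryngeal peak, and it runs to completion once triggered. I'd expect directly driven activity to follow the light more closely and fade when it ends. You'd want genuine swallows from the same electrodes to set that distinction, and a small drop of water in the mouth should provide them.

So I'd keep the stimulation and change the scoring before running this. Record a few water-evoked swallows in each mouse as references. Then treat threshold crossings only as candidates and classify them, blind to sex, by shape, duration and sequence, counting only those that match the swallow pattern toward your probability.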